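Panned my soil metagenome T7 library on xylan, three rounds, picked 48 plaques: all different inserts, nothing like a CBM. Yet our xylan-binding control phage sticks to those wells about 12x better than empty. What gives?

Most likely the selection works, but needs more rounds. Glycan binding is weak, so twelvefold is plausible even with multivalent T7. Three such rounds give about 1,700-fold, leaving a one in a million binder at 0.2%, which 48 plaques will usually miss. Reaching 10% takes five rounds from there, or seven from one in 10⁸.

Carry on from round three, planning on eight in total, and sequence recurring insert sizes from round five. Archive each round, since long selections lose diversity. Confirm hits with purified protein, as some won't bind.

Your twelvefold excludes amplification, and native binders may differ. Alongside, spike the control into separate library aliquots at one in 10⁴ and 10⁸, and follow it by specific PCR to get the net rate. Recovering only the commoner spike doesn't show that rare binders are recoverable. If it stalls, compare samples before and after amplification.

If nothing emerges, I'd consider these causes:

1. Background is too high. Tune the washes using your control, starting with ten in TBS with 0.1% Tween, though harsher washing can strip weak binders. If the coating washes off, switch to insoluble xylan in suspension.
2. Amplification is undoing the enrichment, since phage with short or empty inserts often grow faster. Extra rounds won't fix that. Amplify on plates, or harvest promptly at lysis.
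3. The library has few intact CBMs. Only about one random fragment in 18 has the right orientation and frame at both ends, or one in six for a C-terminal T7 fusion. If inserts are mostly below 300 bp, rebuild with fragments of roughly 0.5 to 1 kb.

Before rebuilding, deep sequence the starting and selected pools, which can reveal rising clones that 48 plaques would miss.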